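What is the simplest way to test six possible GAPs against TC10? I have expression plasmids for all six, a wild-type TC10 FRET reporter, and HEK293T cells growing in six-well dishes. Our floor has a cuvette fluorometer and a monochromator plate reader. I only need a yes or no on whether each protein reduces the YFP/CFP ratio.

Most people would trypsinize the cells and use the cuvette. Unfortunately, that harvest can itself drop this reporter from almost maximal activity to baseline, so you could get six false negatives.

Use the plate reader, and leave the cells attached in coated, clear-bottom wells. Include reporter alone, active and inactive mutant reporters, p190RhoGAP as a positive control, Rap1GAP1 as a negative control, and cells without reporter. At about 48 hours, fix in place with 3.7% formaldehyde for 15 minutes and wash with PBS. Check against live monolayers that the signal range survives fixation.

Read from underneath with 433 nm excitation, subtract the blank, and take R as the 527/475 nm emission ratio. For reporter alone, (R − R_inactive)/(R_active − R_inactive) should approach one. A "no" means nothing if this value is near zero or p190RhoGAP fails. A "yes" is a reproducible decrease across at least three independent transfections, though the action may be indirect.

Save the cuvette for GEFs, where the low signal after trypsin leaves room for a rise.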